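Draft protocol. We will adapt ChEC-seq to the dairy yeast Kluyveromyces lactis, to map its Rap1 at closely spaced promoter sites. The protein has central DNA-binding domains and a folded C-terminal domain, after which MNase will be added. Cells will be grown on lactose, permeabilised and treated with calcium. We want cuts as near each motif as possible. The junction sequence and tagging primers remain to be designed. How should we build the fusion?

Comments. The enzyme will hang from a different domain from the one that finds the site. In such designs the connector has to make up whatever distance the protein puts between tool and target, so apparently spare length may be doing essential work.

Here the C-terminal domain may keep MNase above the DNA. In Saccharomyces cerevisiae, Rap1 cleaves well with 33 linker residues and undetectably with eight, probably for this reason. Your orthologue may differ, but choosing the smallest junction risks making bound promoters look vacant. Even factors that tolerate shortening need not give tighter cuts, so begin long.

1. Use the established linker of about 33 residues, with triple FLAG and cloning residues intact, then mature MNase (83–231). This is a working default, not a known optimum.
2. Build any shorter version alongside it.
3. Compare genomic DNA with and without calcium. A working, abundant fusion should smear well before free nuclear MNase does.
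4. Sample from 10 to 60 seconds, and keep a shorter version only if it improves the profile at known sites.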